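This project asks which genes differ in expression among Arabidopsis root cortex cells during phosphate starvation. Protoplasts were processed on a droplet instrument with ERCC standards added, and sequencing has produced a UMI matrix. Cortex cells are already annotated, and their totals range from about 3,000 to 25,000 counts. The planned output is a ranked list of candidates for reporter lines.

**Noise model.** We will calculate a Poisson baseline from plant transcripts alone. No overdispersed curve will be fitted. ERCC standards can fluctuate far more than endogenous RNA, while a fit to raw cortex counts would absorb both depth differences and biology. An unwarranted dispersion of 0.1 doubles the expected variance at ten UMIs per cell, hiding good reporter candidates.

**Scoring.** After deleting ERCC rows, we will obtain totals N_i for the n cells. Each gene's counts k_i give a pooled fraction M = Σk_i/ΣN_i and a weighted variance V = ΣN_i(k_i/N_i − M)²/(n − 1), without log transformation. Sampling alone predicts V/M = 1.

**Selection.** Repeated Poisson(N_iM) simulations will supply p-values for V/M. We will control the false discovery rate at 5% and rank by effect size. Abundant candidates should also exceed 1 + 0.01μ, where μ is the mean count.

**Validation.** Support comes from few controls, and laboratories disagree. We will therefore check that scarce transcripts follow V = M on logarithmic axes and, if possible, run homogeneous root RNA. Reporter imaging remains necessary because uneven lysis could also add variance.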